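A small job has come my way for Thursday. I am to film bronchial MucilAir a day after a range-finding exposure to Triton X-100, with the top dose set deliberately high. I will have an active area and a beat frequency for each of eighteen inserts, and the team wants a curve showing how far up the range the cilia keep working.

Ordinarily I would trust the frequency whenever enough of the picture moves, but that could pass ruined tissue as functional. After surfactant exposure, these cultures can score high on either readout while mostly dead, and Triton X-100 pushes frequency up at a dose that kills nearly all the cells. I therefore need to know how much of each filmed insert is alive. On Thursday I will follow the videos with resazurin on all eighteen, express viability relative to vehicle, and plot frequency and area against it before I draw any curve.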